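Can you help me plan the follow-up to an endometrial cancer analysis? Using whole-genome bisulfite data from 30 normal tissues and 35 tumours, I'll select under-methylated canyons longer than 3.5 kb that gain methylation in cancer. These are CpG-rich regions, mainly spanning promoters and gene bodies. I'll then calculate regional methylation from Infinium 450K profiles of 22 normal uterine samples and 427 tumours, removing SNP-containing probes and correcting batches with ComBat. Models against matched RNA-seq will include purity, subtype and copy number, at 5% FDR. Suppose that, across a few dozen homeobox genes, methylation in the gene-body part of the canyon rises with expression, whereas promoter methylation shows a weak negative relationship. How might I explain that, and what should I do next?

Let's draw one canyon with the promoter at one end and the gene body running across it, and ask what else differs between our samples. Normal uterus contains stroma and often myometrium, while tumours are enriched for epithelium, and homeobox genes carry strong cell-identity patterns. That could inflate the tumour–normal difference. To explain the whole association, however, composition would have to drive it across 427 tumours after adjustment for purity, subtype and copy number. That seems unlikely, and a tumour-only fit checks it directly.

Next, we switch from sequencing to a sparse array. CpG-rich regions are relatively well covered by the 450K, and neighbouring CpGs tend to move together. We also compare the same probes across samples, so fixed probe biases should mostly alter the scale, without creating opposite signs. We just need separate probes for each promoter and body.

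Finally, bisulfite counts hydroxymethylcytosine as methylation, and that mark favours active gene bodies, so the error would not cancel. But it is generally scarce in tumours and is unlikely to account for gains of tens of percentage points.

We can therefore read this as a real, position-dependent association. Homeobox canyons are often repressed by Polycomb, which favours unmethylated CpG-rich DNA. Methylating the body could displace it while leaving the promoter usable, or could silence internal promoters or repressive elements. Alternatively, transcription could come first, recruiting DNMT3B through H3K36me3. The weak negative promoter relationship fits promoters that mostly stay unmethylated.

Next we should test direction. We pick two or three strong genes and target dCas9-DNMT3A to their bodies in endometrial cells where the canyon is unmethylated, with inactive-enzyme and non-targeting controls. We confirm that the promoter stays clear, then follow expression and H3K27me3. A rise in expression, with a fall after dCas9-TET1 editing in methylated cells, would support causation. If only CRISPR activation moves both measures, methylation is more likely a consequence.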